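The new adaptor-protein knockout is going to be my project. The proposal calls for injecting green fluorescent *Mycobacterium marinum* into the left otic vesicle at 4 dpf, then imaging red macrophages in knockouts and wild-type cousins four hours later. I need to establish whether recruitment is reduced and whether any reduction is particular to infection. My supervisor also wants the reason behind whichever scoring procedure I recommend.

My biggest decision is where to count. At 4 dpf, macrophages gather around the infected vesicle over the first five hours. If I stop at its wall, I could mistake a well-attended ear for failed recruitment.

I'll begin with infected and mock-injected wild types, recording confocal stacks of the ear and adjacent tissue from one to five hours. That will show me where infection adds cells.

If many are outside, I'll try tallying the interior and a band around it separately, then summing them. Since this readout lacks validation, I'll size the band to the area of excess over mocks and settle it before comparing genotypes. I'll then repeat the analysis at other widths. Knockouts get knockout mocks and wild types get wild-type mocks, because resident and needle-attracted cells could differ between them.

What can I give my supervisor as the reason? The gathering outside is known, and an interior count necessarily misses it. Macrophages also enter less readily at 4 dpf than at 3 dpf, but that rests on limited qualitative imaging without matched counts. Neither the size nor the cause of the difference is known, so I won't offer a mechanism.

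Specificity takes more work. I'll compare macrophage numbers and try leukotriene B4, although normal results would only argue against too few cells or a general failure to migrate. I'll also amputate tail fins of uninfected knockouts and wild types at 3 dpf and count recruits four hours later. Loss of *cxcr3.2*, for example, impairs that response without detectably affecting the response to copper sulphate injury. My claim will cover only the stimuli I test.

I'll book the wild-type imaging first. If the later comparison depends on band width, I'll repeat it with injections at 3 dpf and interior counts at four hours, which are known to work.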